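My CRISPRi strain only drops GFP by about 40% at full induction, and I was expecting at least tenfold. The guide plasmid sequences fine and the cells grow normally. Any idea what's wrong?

Check which strand the guide targets first. Inside a gene, it needs to pair with the non-template (coding) strand, and 40% is typical of the other orientation, assuming this is bacterial dCas9. If your spacer reads the same as the GFP mRNA, that is very likely the problem. Find a CCN on the coding strand early in the gene, use the reverse complement of the next 20 bases, and try two or three such guides.

If the strand is right, I'd consider these in order:

- Old GFP may be lingering. It is stable, so a tenfold drop takes more than three doublings even with perfect repression. Keep cells induced and growing for six to eight doublings, and subtract autofluorescence.
- The guide may be poor. Confirm the match and NGG PAM against your actual GFP variant, and look for extra 5' bases or spacer hairpins.
- There may be too little dCas9, especially with a multicopy reporter. Use fresh inducer and sequence the dCas9 cassette too.

The quickest way to separate these is to run a validated guide and a non-targeting one alongside yours. If the validated guide works, redesign yours, and if it fails, look at dCas9. Flow cytometry will also show whether some cells have escaped repression entirely.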